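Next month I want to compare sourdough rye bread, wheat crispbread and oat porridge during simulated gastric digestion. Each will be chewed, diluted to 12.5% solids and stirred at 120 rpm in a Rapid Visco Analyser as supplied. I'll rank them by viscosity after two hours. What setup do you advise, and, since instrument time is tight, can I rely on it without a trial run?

You can rely on your dilution and speed for these foods in a baffled cup. Make one by spacing three plastic strips, 1 × 1 × 50 mm, vertically and evenly around the wall, about 1 mm clear of the standard paddle.

You can't assume mixing in the supplied cup, where the paddle drags chewed cereal around. With only passing reports, it isn't known which foods suffer most.

So keep one short pilot per food, stopping early to look for a lump on the paddle. If any shows one, fit the baffles, confirm mixing and rank all three in that cup.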